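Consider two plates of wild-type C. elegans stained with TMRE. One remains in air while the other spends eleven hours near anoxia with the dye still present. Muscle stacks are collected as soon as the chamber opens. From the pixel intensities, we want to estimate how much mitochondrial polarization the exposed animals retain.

Polarized mitochondria accumulate TMRE, giving background-subtracted intensity I. Hypoxia also creates protein aggregates that stain as puncta. If these cover a fraction f of the mask at intensity rI, then

mean = (1 − f)I + frI = I[1 + f(r − 1)].

Hypothetically, f = 0.125 and r = 3 would multiply the mean by 1.25, erasing a 20% decline. Controls have few puncta, so normalization cannot cancel this factor.

Recovering I requires making f nearly zero. Detect puncta, pad them by one resolution width, discard those pixels, and take the remaining mitochondrial median. Tally puncta separately. Measure your own f and r, since the true inflation is unknown.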